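A hasty reader of an Arctic plankton profile counts every PCR peak as a species of Pseudo-nitzschia, because the primers are called genus-specific. They also amplify a cold-water diatom of another genus, and the species count comes out too high. Specificity shown in one setting may fail in another, crediting the target with an outsider's signal.

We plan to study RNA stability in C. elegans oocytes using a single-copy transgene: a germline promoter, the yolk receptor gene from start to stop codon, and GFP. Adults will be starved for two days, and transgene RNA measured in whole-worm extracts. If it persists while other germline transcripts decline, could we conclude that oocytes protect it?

Not from these extracts. The promoter, like the primers, is the only assurance of where the signal comes from, and it now sits beside introns that its reputation doesn't cover. RNA made elsewhere would make oocyte stability look greater than it is.

Such a construct can be expressed in the intestine, despite its single copy and oocyte protein. Intronic sites for GATA factors, which drive gut genes, are a possible but untested cause. Predict expression from the entire construct, and compare gut fluorescence with identically imaged, age-matched untagged worms before calling it autofluorescence. Then measure transgene RNA separately in dissected gonads and intestines, both fed and starved.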